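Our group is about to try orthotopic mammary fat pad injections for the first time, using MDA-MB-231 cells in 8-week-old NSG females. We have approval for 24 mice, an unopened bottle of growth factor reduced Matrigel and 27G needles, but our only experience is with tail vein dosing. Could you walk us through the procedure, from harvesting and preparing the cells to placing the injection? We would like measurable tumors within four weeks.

I'd inject 1 million cells in 50 µL of 1:1 PBS and Matrigel into one fourth (inguinal) fat pad. In NSG mice, that usually gives palpable tumors within two weeks and measurable ones by three to four. Practice with dye on a few cadavers first, since the usual mistake is injecting subcutaneously.

Thaw the Matrigel overnight on ice in the fridge, aliquot it, and chill your tips and syringes. Harvest mycoplasma-negative cells at 70 to 80% confluence, allowing about five T175 flasks. Trypsinize, quench, wash twice in PBS at 300 g for five minutes, and count, aiming for over 90% viability. To cover syringe losses, bring 36 million cells to 0.9 mL in cold PBS and add 0.9 mL Matrigel. Keep this on ice and use it within an hour or so. While learning, make half at a time for two sessions.

Anesthetize with isoflurane (3 to 4% induction, about 2% maintenance), with warmth, eye lubricant and your approved analgesia. Lay the mouse on her back, then clip and disinfect around the fourth nipple. Remix the cells, load the syringe without its needle, and attach the 27G. Tent the skin, enter bevel up a few millimeters from the nipple, and advance shallowly into the pad beneath it. Inject slowly, wait 10 to 20 seconds, and withdraw. You want a compact swelling under the nipple, as a thin blister means you're too superficial.

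If your dye placement is unreliable and your approval covers surgery, make a 5 mm skin incision medial to the nipple, inject the exposed pad directly, and close with a clip, removing it after 7 to 10 days. This is slower but more certain.

Weigh and measure twice weekly from day 7, calculating volume as length times width squared, divided by two. This line metastasizes readily in NSG mice, so watch breathing and body condition alongside ulceration and your tumor size limit.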